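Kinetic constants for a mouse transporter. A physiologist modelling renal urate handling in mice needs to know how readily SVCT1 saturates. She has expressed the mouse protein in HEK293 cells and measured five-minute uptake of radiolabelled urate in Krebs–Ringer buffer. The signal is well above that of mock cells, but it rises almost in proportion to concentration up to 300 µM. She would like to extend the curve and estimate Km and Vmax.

The curve must reach millimolar urate, which dissolves poorly at neutral pH. At pH 10, 1.5 mM is workable, and brief SVCT1-mediated uptake should remain near 100% of its neutral value.

A paper calculation suggests otherwise. About half the urate becomes dianion, and an allowance for cell stress lowers the prediction further. That reasoning assumes that transport tracks bulk monoanion and peaks at neutrality, and it can underestimate activity more than twofold.

The tolerance is unexplained and rests on limited evidence, so verify it. Measure uptake of 10 µM urate at both pH values, matching sodium, using 20 mM CAPS at pH 10 and staying within the linear period. Clearance equals cell counts per milligram of protein per minute divided by counts per microlitre of medium. Subtract mock clearance at each pH, and calculate the alkaline-to-neutral ratio with a confidence interval.

If the ratio is near one and the cells are intact, run the alkaline series. Multiply clearance by concentration and fit v = Vmax × S/(Km + S). Report pH 10 constants, because matching tracer uptake establishes only a similar Vmax/Km.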